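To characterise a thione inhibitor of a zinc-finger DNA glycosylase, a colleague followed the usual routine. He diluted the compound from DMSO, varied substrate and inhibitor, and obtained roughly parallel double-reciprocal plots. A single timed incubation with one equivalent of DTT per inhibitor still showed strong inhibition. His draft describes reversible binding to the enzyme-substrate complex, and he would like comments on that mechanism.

One equivalent of DTT, judged at one time, is a weak test for oxidation. Such thiol levels may at best halve the rate of zinc loss, and damage keeps accumulating. By simple arithmetic, halving a first-order rate turns 90% loss into nearly 70%. Irreversible inactivation can also mimic uncompetitive plots.

The priority is to identify what he pipetted. With 2-thioxanthine, the inhibitor is a disulfide that develops in DMSO, and clean thione leaves activity intact at 400 µM. Evidence for other thiones is limited, so he needs LC-MS of his solution and a fresh, reduced, DMSO-free comparator.

He should then watch the metal leave. Combine enzyme (5 µM), the zinc dye PAR (100 µM) and inhibitory doses of compound, omitting EDTA. Read 500 nm over an hour against blanks and zinc standards, and fit a single exponential. Run equimolar DTT beside a fivefold excess of TCEP over compound, measuring activity too. Verify suspected oxidation by non-reducing protein mass spectrometry. Reversible binding is defensible only if dilution restores activity and the protein's mass is unchanged.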